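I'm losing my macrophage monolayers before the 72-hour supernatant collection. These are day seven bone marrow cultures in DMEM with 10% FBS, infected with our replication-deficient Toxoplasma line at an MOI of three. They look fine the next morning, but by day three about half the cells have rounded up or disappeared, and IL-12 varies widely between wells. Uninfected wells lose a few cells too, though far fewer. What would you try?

I'd drop the MOI to 1 and collect at 24 to 48 hours, when IL-12 p40 is usually easy to measure. My best bet is excess parasite burden on macrophages that are already short of growth factor.

1. The parasites may still be dividing. If yours is a uracil auxotroph, ordinary FBS or carryover from propagation may supply enough uracil for some growth, and lysis on days two to three fits that. Check the genotype, since ΔompdcΔup starts dividing at roughly 1 µM uracil, while cps1-1 needs far more. Wash the parasites twice and try dialysed FBS. Vacuoles with four or more parasites at 24 to 48 hours point to replication. If that persists, run a seven-day plaque assay with and without uracil, and return to an early stock if plaques form without it. Growth on trace uracil can be too slow to form plaques, so trust the vacuole counts even if none appear.

2. The macrophages may lack M-CSF. If your medium really is just DMEM and FBS, withdrawal would explain the losses in uninfected wells. Keep 10 to 20 ng/ml M-CSF, or 10 to 20% L929 supernatant, throughout, and rest replated cells overnight before infection.

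3. The inoculum itself may be toxic. At an MOI of three, some cells receive many parasites, along with host debris. Pass the parasites through a 3 µm filter and gently replace the medium two to four hours after infection. Test the stock for mycoplasma too, since it also distorts cytokine results.

One plate should separate these. Run MOIs of 0, 0.5, 1 and 3 in triplicate, with and without M-CSF, and add dialysed serum and heat-killed parasite conditions at MOI 3. Rescue by dialysed serum suggests replication, rescue by M-CSF suggests withdrawal, and damage from killed parasites suggests something in the preparation. Harvest separate wells at 24, 48 and 72 hours, measuring LDH alongside IL-12 to distinguish lysis from simple detachment.

If you need 72 hours, use the lowest MOI that gives a clear signal, fill the outer wells with PBS, and record viable cell numbers for each well. The IL-12 scatter should shrink once survival is even.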